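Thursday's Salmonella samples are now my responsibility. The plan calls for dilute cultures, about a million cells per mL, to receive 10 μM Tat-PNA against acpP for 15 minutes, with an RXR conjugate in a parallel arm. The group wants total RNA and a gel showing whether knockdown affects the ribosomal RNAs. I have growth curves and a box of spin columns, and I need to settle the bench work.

I should lyse gently with lysozyme and validate the prep on cells exposed to each complete conjugate. Hot formamide is tempting for speed, but after Tat-PNA it gives 23S and 16S a pronounced apparent size shift that survives the column. Lysozyme followed by the same column avoids this. A rehearsal with free Tat or the RXR arm could look fine and leave me blaming knockdown for an artifact.

I'll need untreated, targeting, scrambled and peptide-only cultures for both carriers, about 5 mL apiece. After ten minutes in RNAprotect Bacteria, I'll spin at 21,000 × g for 20 minutes at 4°C. Pellets get five minutes at room temperature in TE, pH 8.0, with 0.5 mg/mL lysozyme and three brief vortexes. Then come 3.5 volumes of RLT, ethanol to 60%, and miRNeasy purification.

On a denaturing gel, treated bands should sit level with untreated ones. If they don't, I'll divide one treated culture between lysis methods, keeping the columns constant. The mechanism is untested, so I can't predict which conjugates are exempt.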